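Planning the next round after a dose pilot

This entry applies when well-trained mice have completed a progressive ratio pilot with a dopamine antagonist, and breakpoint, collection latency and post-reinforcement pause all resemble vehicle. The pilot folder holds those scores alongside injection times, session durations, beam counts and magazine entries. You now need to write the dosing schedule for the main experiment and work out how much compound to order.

1. Hold off on budgeting for a higher dose. Practised, cued responses, including reward collection, can remain normal while the drug is already suppressing spontaneous movement.

2. Calculate counts per session minute for the front beam, rear beam and magazine, and compare each with the pilot's own vehicle sessions. Totals alone confuse activity with how long a mouse kept working.

3. If rates fell, record the drug as active and pilot a longer delay first, such as 40 minutes instead of 20. A compound that enters the brain poorly may need more time to affect breakpoint, whereas extra drug may deepen motor suppression.

4. Look for a regimen that lowers breakpoint while sparing rear activity. A decline confined to the front suggests reduced engagement, but a decline in every zone prevents a purely motivational interpretation.

5. Order compound once that regimen is confirmed. This guidance rests on limited evidence, and lower activity does not prove action in the brain. Allow for a second antagonist of the same receptor, with separate vehicle sessions, as a check.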